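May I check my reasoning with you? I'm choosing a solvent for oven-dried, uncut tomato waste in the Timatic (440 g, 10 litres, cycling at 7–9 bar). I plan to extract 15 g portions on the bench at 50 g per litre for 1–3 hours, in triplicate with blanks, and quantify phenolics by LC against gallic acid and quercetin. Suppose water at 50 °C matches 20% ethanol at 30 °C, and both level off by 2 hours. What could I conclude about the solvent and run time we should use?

Let's put the two scales side by side. On the bench we have 15 g in 300 mL, or 50 g per litre, and in the Timatic we have 44 g per litre. If the waste releases roughly 1–5 mg of phenolics per gram, both liquids reach about 50–250 mg per litre. That is far below saturation for phenolic acids, although poorly soluble aglycones such as quercetin could be limited in water, so we should compare individual peaks as well as totals. The dry material soaks up perhaps 1–2 of our 10 litres, about the same fraction as on the bench.

Could pressure cycling change the ranking? At 7–9 bar, solubility and partitioning barely change. Cycling mainly pushes liquid through the material, helping us reach the plateau sooner. To reverse the result, it would have to open up a substantial pool that only one solvent can collect. With the same uncut material at both scales, and both solvents levelling off at the same yield, that is unlikely.

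Then we have heat, since we compared water at 50 °C with ethanol at 30 °C and cannot separate solvent from temperature. Ten litres holds about 42 kJ per degree. If an unheated vessel loses roughly 2–4 watts per degree above the room, we finish two hours at around 35–42 °C. Most extraction happens early, while it is warmest, but insulation or heating would keep us closer to what we tested.

We can therefore reasonably choose water at 50 °C for about two hours, provided the machine is rated for and held near that temperature. Ethanol at 30 °C offers no yield advantage, and a third hour adds little. Sampling the first Timatic run at 30, 60, 90 and 120 minutes will establish its actual yield and whether we can stop sooner.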